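Dear student,

An immunologist would naturally assume that a cell type identified by a marker always displays it. Yet one subset of Thetis cells, in the lymph nodes of young mice, carries so little of the marker RORγt that requiring it excludes many real members.

Someone growing mammary cells in gel might equally assume that a well with no visible organoid held no progenitor. Replating such wells can produce colonies, because some clones are simply too small to see. Both people have let a limit of detection define what exists. Now to your plan.

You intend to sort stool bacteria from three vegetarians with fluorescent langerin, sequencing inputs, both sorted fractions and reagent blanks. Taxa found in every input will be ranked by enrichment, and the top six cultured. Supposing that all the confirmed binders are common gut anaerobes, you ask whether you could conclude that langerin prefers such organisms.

You couldn't, because little else would have been allowed to compete. Your input requirement is the marker gate, and taxa without input reads are the apparently empty wells. Sorting can bring rare binders into view, along with contaminating cells that really bind. Excluding them would undercount binders and exaggerate the very preference you propose.

Keep your ranking, but also list taxa undetected in the inputs that recur in all three positive fractions. Give them no score, since you have no denominator. Demote those equally evident in blanks or in negative fractions of matched cell number. Then culture candidates from both lists, even ones known from skin or sludge: uncertainty about their source leaves binding an open question. Stain at your sorting concentration, titrate, and require inhibition by 20 µg/mL mannan and by 10 mM EGTA.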